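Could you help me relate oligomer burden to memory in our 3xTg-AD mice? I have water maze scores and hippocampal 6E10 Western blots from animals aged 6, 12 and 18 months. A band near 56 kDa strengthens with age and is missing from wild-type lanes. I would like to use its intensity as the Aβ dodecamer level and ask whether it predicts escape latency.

Most people would normalize the band and regress latency on it, trusting the blank wild-type lanes. But wild-type mice lack human tau as well as human APP. Mice carrying only mutant human tau can give a 6E10 band around 55 kDa, so you could be correlating memory with tau. The age trend cannot decide this, since tau accumulates too.

1. Rerun your samples beside a P301L tau-only line such as rTg4510, matching age, region and extraction. Include APP-only and wild-type lysates and synthetic Aβ.
2. Probe duplicates with secondary alone, to reveal IgG heavy chain, and for total human tau. A blank control is reassuring only if it holds at least as much tau as your samples.
3. If the tau-only lane has a primary-dependent band that comigrates with tau, keep your matching band out of the regression until it is identified. Do not subtract the control, because expression differs between lines.

Cross-reaction with tau is unconfirmed, and the evidence comes from one line, PS19. Test your own band by comparing tau immunodepletion with mock depletion.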